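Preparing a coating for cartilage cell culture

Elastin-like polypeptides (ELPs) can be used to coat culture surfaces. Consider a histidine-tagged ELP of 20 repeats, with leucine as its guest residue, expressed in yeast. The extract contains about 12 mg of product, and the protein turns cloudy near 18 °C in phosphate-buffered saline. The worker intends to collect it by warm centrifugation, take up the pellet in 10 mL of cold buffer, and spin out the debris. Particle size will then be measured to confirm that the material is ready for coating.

This plan risks sending the product out with the debris. Short, hydrophobic ELPs can remain aggregated far below the temperature at which they assembled. The gap is called hysteresis:

Hysteresis = assembly temperature on heating − disassembly temperature on cooling.

If the gap approaches 20 °C, a chain that assembles at 18 °C will not come apart even on ice. Longer versions, of 80 repeats or more, generally redissolve readily.

In the following procedure, the second and fourth steps matter most.

1. Lyse in 8 M urea and purify by metal affinity, so that one thermal cycle may suffice.
2. Warm only until the protein aggregates, centrifuge promptly, and chill the pellet at once. For this chain, the bench counts as warm.
3. Resuspend in ice-cold buffer. Aim to stay below 0.4 mg/mL throughout cycling, which means more than 30 mL for 12 mg. Dilution alone may not reverse precipitation.
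4. Before the cold spin, bath sonicate on ice for 30 minutes, replacing the ice as it melts. Pellets may take longer.
5. Examine an unspun aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains measure below about 10 nm, and aggregates measure hundreds of nanometers or more. Because yeast debris also scatters, assess crude material by spinning a little and running both fractions on a gel.
6. If product is still insoluble, add cold buffer and repeat the sonication before centrifuging the batch.
7. Sonicate concentrated stocks on ice again after thawing.

These values come from one family of tagged constructs, without measured yields, and results differ among laboratories. Slow dissolution in the cold also remains possible. Check recovery on a small portion of your own material, particularly before exceeding 1 mg/mL.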